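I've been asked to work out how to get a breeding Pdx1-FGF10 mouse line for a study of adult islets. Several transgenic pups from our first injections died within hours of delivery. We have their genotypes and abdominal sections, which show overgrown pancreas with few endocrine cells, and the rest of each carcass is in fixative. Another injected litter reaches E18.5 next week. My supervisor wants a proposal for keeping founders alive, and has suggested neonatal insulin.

The natural first move is to treat the pancreatic defect, since that is where the promoter is supposed to work. But insulin won't rescue a pup that cannot breathe. Embryonic lung has a short spell of weak Pdx1 activity, and FGF10 seems to maintain the cells responsible. I should anticipate badly malformed lungs in something like half of founders, although that figure is uncertain.

So the proposal has to start with the chests. I'll retrieve the carcasses and collect next week's litter before birth. From every founder I'll section each of the five lobes separately, because the damage can sit in just one. I'll compare lobe size and terminal branch spacing with nontransgenic littermates, then test the fresh lobes by transgene-specific RT-PCR and in situ hybridization at several levels.

If lung defects and local expression recur in independent founders, the construct is implicated, though the pancreas could still contribute to the deaths. I would then propose an inducible version switched on after birth, checking its lungs and its uninduced expression before building the colony.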